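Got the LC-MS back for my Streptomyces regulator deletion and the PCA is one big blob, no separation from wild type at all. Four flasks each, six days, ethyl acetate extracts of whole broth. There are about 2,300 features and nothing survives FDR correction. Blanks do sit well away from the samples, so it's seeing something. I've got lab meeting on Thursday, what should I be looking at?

Look first at the compounds you expected the regulator to control. One cluster might contribute only a dozen of your 2,300 features, which PCA can easily miss, and four replicates give little power after FDR correction. Pull extracted ion chromatograms for the expected products and plot each flask. Without a target, rank by fold change and look for coeluting features present in all four of one strain and absent from the other. Check the raw data, because gap filling and missing-value filters can hide exactly those.

Next, find out how much of the table is medium. If your blanks were solvent only, their separation doesn't show that you're seeing bacterial metabolites. Compare against extracted uninoculated medium if you have it, keep features at least three to five times above it, group adducts and isotopes, then log transform and rerun. Color the PCA by injection order and extraction batch too. Widely scattered pooled QCs point to analytical noise, while tight QCs with scattered flasks point to culture or extraction variation.

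If the data are sound, ask whether the wild type made the product at all. A silent cluster can't be lost by deleting its activator, and day six may miss an earlier difference. Ethyl acetate also misses very polar products. Meanwhile, confirm the deletion by PCR, ideally from the cultures you extracted.

For Thursday, show the filtered PCA, a volcano plot labeled as exploratory, and chromatograms for the targets or best candidates. You can fairly say that you detected no broad change under this one condition. Avoid using PLS-DA to force a separation, since it will split eight samples even on noise.

For the next round, I'd screen three media at days two, four and six, adding a methanol extract and recording biomass. Then repeat the best condition with six flasks per strain, medium blanks and pooled QCs. If that's still flat, RT-qPCR of the suspected target genes will show whether they're expressed and respond to the deletion.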